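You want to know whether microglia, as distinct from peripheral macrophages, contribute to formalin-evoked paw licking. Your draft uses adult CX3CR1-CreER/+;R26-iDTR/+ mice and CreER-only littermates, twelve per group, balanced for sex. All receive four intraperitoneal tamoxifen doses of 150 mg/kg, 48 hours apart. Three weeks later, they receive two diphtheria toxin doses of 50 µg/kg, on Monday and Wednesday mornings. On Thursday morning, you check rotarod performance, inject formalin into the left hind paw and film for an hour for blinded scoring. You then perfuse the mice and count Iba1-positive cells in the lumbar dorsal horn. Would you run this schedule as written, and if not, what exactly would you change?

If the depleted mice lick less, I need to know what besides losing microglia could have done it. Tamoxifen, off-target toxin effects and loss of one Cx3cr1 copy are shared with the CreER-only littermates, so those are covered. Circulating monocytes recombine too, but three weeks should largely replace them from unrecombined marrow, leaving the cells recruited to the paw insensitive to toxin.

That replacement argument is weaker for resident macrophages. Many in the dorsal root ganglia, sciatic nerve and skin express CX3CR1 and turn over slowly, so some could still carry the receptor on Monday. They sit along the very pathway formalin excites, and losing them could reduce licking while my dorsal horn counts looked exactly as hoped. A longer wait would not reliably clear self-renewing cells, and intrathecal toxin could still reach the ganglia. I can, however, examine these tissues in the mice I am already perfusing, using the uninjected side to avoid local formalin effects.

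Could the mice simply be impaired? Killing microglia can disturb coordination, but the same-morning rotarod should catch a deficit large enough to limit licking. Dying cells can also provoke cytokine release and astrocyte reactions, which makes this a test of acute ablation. I have been assuming that the best day for that test is the day of deepest depletion. But my question needs the day when microglia are missing and peripheral macrophages are present. Finding empty ganglia after Thursday's session would identify the confound without rescuing the experiment. Is there a day when the two populations part company?

There could be if they recover at different speeds, but I cannot calculate those speeds; they had to be measured in an experiment. With this dosing, ganglion macrophages tend to be killed despite the wait, then return to normal numbers around the third day after the final injection. Spinal microglia stay largely absent through about the fourth, and paw skin is generally spared. Support for that timing is limited, and the returning cells may not behave normally, so I would describe any effect as following acute microglial ablation with peripheral numbers restored.

I would shift the whole Thursday session to Saturday to reduce the risk from ganglion macrophage loss. At perfusion, I would check that the window held by staining dorsal horn, ganglia, nerve and skin in both groups.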